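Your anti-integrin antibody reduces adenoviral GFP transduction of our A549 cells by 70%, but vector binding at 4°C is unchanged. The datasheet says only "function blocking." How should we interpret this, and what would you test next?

The antibody most likely blocks a step after attachment, probably internalization. Assuming an Ad5 vector, fiber binds CAR first, and penton base then engages αv integrins to promote uptake and endosomal escape, so unchanged cold binding is expected. "Function blocking" usually means that it inhibits ligand binding or cell adhesion, and says nothing specific about virus entry.

I'd measure internalization next. Pretreat with antibody or isotype at your effective dose (typically 10 to 20 µg/mL), bind vector for an hour at 4°C, wash, and warm with antibody present for 0, 10, 30 and 60 minutes. Strip surface virus with trypsin and measure protected genomes by qPCR, using unstripped wells for the total and time zero to confirm stripping.

A lower internalized fraction supports an uptake block. If uptake is normal, look at escape or trafficking by staining for capsid accumulation at the nucleus after 60 to 90 minutes.

Alongside this, add antibody three hours after infection, when entry is largely complete. Persistent inhibition would suggest an effect on cell health or GFP expression. Check for rounding and cell loss too, because integrin antibodies can loosen A549 cells, and use azide-free antibody.

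For independent confirmation, try an RGD peptide against an RGE control, or integrin knockdown. The remaining 30% transduction is unsurprising, since several integrins can support entry.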